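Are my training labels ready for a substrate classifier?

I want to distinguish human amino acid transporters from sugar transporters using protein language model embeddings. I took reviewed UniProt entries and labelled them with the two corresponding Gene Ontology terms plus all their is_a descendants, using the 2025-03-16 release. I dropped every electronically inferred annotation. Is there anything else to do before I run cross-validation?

Read the definition of every term that supplies proteins, and cut out branches that don't describe transport of your substrate. Your evidence filter vouches for each protein's link to a term, but the links between terms can be wrong too.

Your release puts glutamate-gated ion channels (GO:0004970) under amino acid transmembrane transporter activity (GO:0015171). Glutamate only opens these channels, and inorganic ions pass through. Humans have 18 ionotropic glutamate receptor genes, which might make up a tenth to a fifth of your class. That is an estimate, so count them in your own data.

1. List each root and its descendants, with definitions and directly annotated proteins.
2. Ask whether each definition means that the substrate crosses the membrane. Trace any misfit upward to the bad link.
3. Subtract each misplaced term and its descendants, including the GO:0004970 branch.
4. Rebuild the labels from direct annotations to the remaining terms, keeping any protein with independent, valid support.
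5. Tabulate families to confirm that the receptors have gone and known carriers remain.

Cross-validation cannot replace this check, because a model can learn a consistently mislabelled family and score well.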